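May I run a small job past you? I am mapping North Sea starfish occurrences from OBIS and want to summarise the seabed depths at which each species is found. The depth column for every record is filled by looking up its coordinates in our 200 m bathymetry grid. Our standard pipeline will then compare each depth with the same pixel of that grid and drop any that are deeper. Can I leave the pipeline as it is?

Yes, you can. That step causes trouble when independently reported depths are compared with a grid. In pooled northern European records, about half of those with a depth then land below the seafloor. Results differ between labs, so people with such depths should check the loss on their own sample and flag the failures.

Your depths come from the very pixels they will be tested against. Each value is compared with itself, so none can be deeper and nothing will be lost. For the same reason, passing provides no evidence that a depth or position is correct.

Fill the column, run the pipeline and confirm that the record count is unchanged by that step. In your methods, name the grid and its resolution, and describe the values as gridded seabed depths at the recorded positions. Do not describe them as measured or validated collection depths. They suit the question you are asking, so go ahead with the maps and species summaries.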